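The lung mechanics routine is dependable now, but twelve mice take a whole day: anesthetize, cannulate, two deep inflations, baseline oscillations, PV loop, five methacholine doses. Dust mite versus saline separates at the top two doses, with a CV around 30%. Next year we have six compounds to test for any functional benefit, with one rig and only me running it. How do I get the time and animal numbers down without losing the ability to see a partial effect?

I'd pilot compliance from a full-range PV loop on degassed lungs. Dust mite can lower it by about a third while oscillations and ordinary loops look nearly normal. Try five dust mite and five saline mice within three days of the last dose, without methacholine, since your model may differ. Under deep anesthesia, give pure oxygen for five minutes, occlude for five (terminal), inflate to 40 cmH₂O and take the deflation slope at 3 to 7 cmH₂O. You need about 16 × (SD/expected improvement)² per group. If that beats methacholine, switch, keeping the challenge for confirmation and compounds targeting hyperresponsiveness.

Either way, screen in blocks with shared controls and confirm only the best one or two. At your 30% CV, a 30% fall in resistance needs about 13 to 17 per group for 80% power, before multiplicity correction.

If you keep methacholine, keep the deep inflations and a brief baseline, drop the ordinary loop, then give saline aerosol, one middle dose and the top two. Since this changes cumulative exposure, check the separation first. Anesthetize and cannulate the next mouse during the current run, provided you can monitor both. Sixteen to eighteen a day is a reasonable target.

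For the screen, use about eight per compound at the highest well tolerated dose, with 18 to 20 shared dust mite vehicle mice, six saline and six dexamethasone controls. That is around 80 mice over five rig days. Stagger the inductions, spread every treatment across days, randomize the running order, and include day in the analysis.

Choose one primary endpoint beforehand, such as full-range compliance or mean log resistance across the top two doses. Your existing data will show whether peak, area under the response or tissue damping separates best. Check how much variance lies between days too, since blocking removes that part, and measure nebulizer output daily. Getting the CV to 20% would more than halve the numbers needed.

Advance compounds on a lenient, preset threshold, such as one-sided p below 0.2, then confirm in a fresh, fully powered cohort. If all six should act through inflammation, screening by lavage first saves more rig time, but it could miss a compound acting on smooth muscle.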